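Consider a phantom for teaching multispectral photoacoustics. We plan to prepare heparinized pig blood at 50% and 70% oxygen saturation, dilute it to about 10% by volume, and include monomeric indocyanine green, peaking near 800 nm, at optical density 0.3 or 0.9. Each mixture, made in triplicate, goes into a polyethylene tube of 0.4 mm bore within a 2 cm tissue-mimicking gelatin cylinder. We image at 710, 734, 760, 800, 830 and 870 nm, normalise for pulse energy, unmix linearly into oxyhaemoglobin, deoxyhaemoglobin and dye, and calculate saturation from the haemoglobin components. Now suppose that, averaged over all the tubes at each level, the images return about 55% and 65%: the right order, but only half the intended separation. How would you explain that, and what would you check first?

We first ask what could pull both values towards the middle. Oxygen from the diluent or through the tubing could shift saturation appreciably, but upwards, so it cannot alone turn 70% into 65%. Wavelength-dependent attenuation in the gelatin would mainly bias both levels in the same direction.

The dye is a stronger candidate. Blood at 10% has an optical density of roughly 0.2 per centimetre at 800 nm, so, on the same path length, the dye absorbs about 1.5 to 5 times as much. Its spectrum also shifts on binding plasma proteins. Any mismatch with our reference spectrum can be assigned to haemoglobin, and a spurious contribution about as large as the true signal, split roughly 60:40 between the oxygenated and deoxygenated forms, would give 55% and 65%.

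That mechanism predicts worse compression with more dye, which our averaging hides. We therefore suspect dye cross-talk, and would first separate the results for optical densities 0.3 and 0.9, comparing both with dye-free tubes whose saturation we have verified after dilution.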